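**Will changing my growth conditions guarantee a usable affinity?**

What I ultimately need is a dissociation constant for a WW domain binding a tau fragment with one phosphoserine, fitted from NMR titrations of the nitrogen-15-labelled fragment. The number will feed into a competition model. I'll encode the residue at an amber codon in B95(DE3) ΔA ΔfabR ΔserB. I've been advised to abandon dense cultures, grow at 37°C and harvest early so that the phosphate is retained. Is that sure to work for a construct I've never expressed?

It isn't guaranteed for a new protein, but it is the right default. In your strain, high-density labelling gives good yields of full-length protein of which, at worst, about 90% lacks phosphate. Low-density growth at 37°C largely restores phosphorylation, to roughly 80–90% or better, for both a GFP reporter and amelogenin.

This matters for your fit because a mostly unphosphorylated sample would chiefly report binding to the wrong species, and your model would inherit that affinity. A strong band on an ordinary gel won't warn you.

The cause is unsettled. Without release factor 1, near-cognate tRNAs read amber codons more readily and may outcompete the phosphoserine system. Alternatively, phosphatases may remove phosphate from correctly made protein. The following procedure is sensible either way.

1. Pick about 10 colonies carrying your construct and the phosphoserine machinery into 25 mL of ZY non-inducing medium with selective antibiotics. Shake overnight at 37°C.
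2. Put 1 mL into 100 mL of complete medium, such as Celtone, in a 500 mL baffled flask. As your fragment is new, use the unlabelled version for this first small run.
3. Shake at 37°C and 200 rpm, and induce with 0.11 mM IPTG when the OD600 is about 0.8.
4. Harvest about 4 hours later and purify.
5. Run a Phos-tag gel alongside the unphosphorylated fragment.
6. If much stays unshifted, measure the intact mass. A species 80 Da light means serine at the site and suggests harvesting earlier. Another residue, such as glutamine, indicates misreading and calls for different growth conditions or another host.

You should expect nearly all of the protein to run slower than the control. When it does, repeat the culture identically in labelled medium, record that batch's phosphorylated fraction, and use it for the titration.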